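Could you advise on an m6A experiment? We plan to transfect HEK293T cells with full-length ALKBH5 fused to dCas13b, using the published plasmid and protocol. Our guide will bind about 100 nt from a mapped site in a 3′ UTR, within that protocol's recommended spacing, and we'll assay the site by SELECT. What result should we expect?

You are taking a distance from someone else's work, which misleads when their tool differs from yours in the property that sets the distance. Predictions then lean toward their tool. That happens with dLwaCas13a on a short linker to the isolated ALKBH5 catalytic domain: borrowed offsets overstate its reach, and its spacer needs to cover the adenosine.

Your construct, however, is the very one that your spacing was meant for. It reportedly acts up to about 3 kb away, so 100 nt is comfortably in range. Keep the guide, follow the protocol, and include your normal non-targeting control. Efficiency varies among guides, but partial demethylation, seen as increased SELECT product, is a reasonable expectation.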